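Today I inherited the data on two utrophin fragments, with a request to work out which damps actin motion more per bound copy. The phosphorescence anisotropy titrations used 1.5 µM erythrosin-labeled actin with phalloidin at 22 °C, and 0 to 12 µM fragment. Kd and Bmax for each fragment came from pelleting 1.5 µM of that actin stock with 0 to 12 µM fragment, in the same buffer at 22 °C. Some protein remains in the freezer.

The comparison hangs on occupancy, so can I trust these constants to supply it? They become doubtful when they are fitted at one actin concentration and applied at another. Binding can then depart from prediction for one construct alone, and the discrepancy looks like a difference in effect per molecule.

Here both assays used 1.5 µM of the same labeled, stabilized actin, under the same conditions and over the same range, for both fragments. The binding curves already describe the cuvettes. I can use them as they stand, with no further pelleting.

First I will get v, the copies bound per protomer, at each titration point. That means solving v = Bmax × L/(Kd + L), with Bmax expressed per protomer and free fragment L = total fragment − v × 1.5 µM. This takes care of ordinary depletion.

Next, each decay's starting anisotropy r0 and final anisotropy r∞ will give me an amplitude, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Then I will graph θ against v for each fragment and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. The sample without fragment supplies θ0, θsat is the limiting amplitude, and n is a rough count of protomers influenced by one copy. I will fit a straight line too. Unless the curve does distinctly better, I won't call the effect cooperative.

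My table will have separate columns for θ0 − θsat and n. Multiplying them answers the question at low occupancy, while keeping them apart shows whether a fragment damps more deeply or reaches farther.

The leftover protein can go toward the routine bundling control. I will read turbidity and FRET between separately labeled filaments, using 20 mM MgCl2 to make known bundles. I want both readings because loose bundles may give little FRET. If those are clean, I will send off the comparison.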